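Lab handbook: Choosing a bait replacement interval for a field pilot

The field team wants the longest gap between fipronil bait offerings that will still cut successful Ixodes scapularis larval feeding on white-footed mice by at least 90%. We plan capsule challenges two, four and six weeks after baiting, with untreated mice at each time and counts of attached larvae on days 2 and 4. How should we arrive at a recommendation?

The usual shortcut takes day 2 minus day 4 attachments as completed feeding, which overstates efficacy by roughly 10 to 15 percentage points once protection wanes. An interval that misses the 90% target could then appear flawless, and bait would be replaced too late.

1. At each interval, infest about ten treated and ten control mice with 40 larvae apiece, so every challenge has its own baseline.
2. Give each mouse a separate water moat. This ties survivors to their host, and one host may produce them all.
3. Retrieve replete larvae twice daily through day 4 and for as long afterward as live larvae feed, so slow feeders are included.
4. Compute 100 × (C − T) / C at each interval, using mean replete larvae per control (C) and treated mouse (T). These counts include survivors that attachment differences conceal.
5. Send the field team the results for each mouse, and recommend the longest tested gap through which this efficacy stays at or above 90%. If two weeks already falls short, test shorter gaps.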